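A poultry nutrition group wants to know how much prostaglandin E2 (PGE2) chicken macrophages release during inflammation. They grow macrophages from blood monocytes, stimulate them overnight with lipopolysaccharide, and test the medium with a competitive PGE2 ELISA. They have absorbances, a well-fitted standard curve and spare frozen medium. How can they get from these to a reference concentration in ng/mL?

Activated macrophages release several related cyclooxygenase products, which a PGE2 antibody may also bind. Roughly, then, ELISA reading = PGE2 + Σ(cross-reactivity × related lipid concentration). That sum is unknown, so the reading is only a relative prostaglandin measure.

Isolating the first term requires liquid chromatography with tandem mass spectrometry, with PGD2 separated chromatographically. Add a known amount of deuterated PGE2-d4 before extraction. Both forms suffer equal fractional losses, so their peak area ratio gives nanograms from a standard curve. Divide by sample volume.

Overestimation varies between laboratories and cross-reactivity remains its unproven explanation, so compare both methods on paired aliquots.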